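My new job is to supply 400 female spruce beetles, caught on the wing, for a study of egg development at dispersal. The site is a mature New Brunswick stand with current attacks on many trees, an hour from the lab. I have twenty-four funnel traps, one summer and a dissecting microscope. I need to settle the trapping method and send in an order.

The natural fear is that there won't be enough beetles about, but all those current attacks answer it.

What I haven't settled is how to call them in. I'd be borrowing their own means of communication, and that can vary within a species much as dialects do. If a standard formulation leaves out something the locals emit, or includes something they hardly use, it may attract only a fraction of those available. Long use doesn't prove that it fits.

Left to habit, I'd order the Atlantic lure: frontalin, seudenol and spruce terpenes. In this province it manages about 25 beetles a trap or fewer, probably because it's a poor likeness of the eastern pheromone. That makes 600 at best, and with catches running mostly male, I'd be far short of 400 females. I might even decide that females here seldom fly.

So I'll order to match local production: MCOL, seudenol and spruce terpenes, and no frontalin. Total catches with that are roughly four to eleven times higher. Females gain less, about two- to eightfold, and are only 20 to 30 percent of the catch. Using a cautious 95 beetles per trap and one female in five, twenty-four traps would give about 450. That's a slim margin on thin evidence, so I'll borrow another six traps, keep them all 15 m or more apart, and tally identified females weekly to see whether the blend is delivering.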